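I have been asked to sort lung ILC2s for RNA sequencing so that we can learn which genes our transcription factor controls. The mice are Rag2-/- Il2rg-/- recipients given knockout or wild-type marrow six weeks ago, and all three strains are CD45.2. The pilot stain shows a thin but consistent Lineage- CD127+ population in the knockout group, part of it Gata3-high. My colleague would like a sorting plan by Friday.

Before I book the sorter, I need to know whose cells I would be collecting. This host strain can keep a few immature Lineage- CD127+ lung cells, some Gata3-high, and CD45.2 cannot distinguish them from the graft. If the knockout makes no ILC2s, I could sequence host cells and mistake their immaturity for gene regulation.

Those host cells lack ST2 and CD25, so my sort must require both, with Gata3-high RORγt- status verified in a fixed aliquot. Only some labs see the background, so I will stain our own untransplanted hosts, conditioned like the recipients, in the same session. Their double-positive gate should be practically empty, while wild-type recipients should fill it. I also want absolute counts, plus splenic B or T cells to show that the marrow took.

If knockout recipients have ST2+ CD25+ cells well above background, sequencing can proceed. If they have only marker-negative cells, I will genotype a sorted sample first, because these could be host cells, stalled donor cells, or donor cells with altered markers. Until then, I could not interpret an expression comparison.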